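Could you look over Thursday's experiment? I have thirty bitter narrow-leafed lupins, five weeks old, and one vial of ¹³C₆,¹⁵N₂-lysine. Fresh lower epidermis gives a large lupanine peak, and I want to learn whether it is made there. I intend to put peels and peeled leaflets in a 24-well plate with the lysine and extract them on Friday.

Reverse the order and peel last. In those wells, your peels would lose nearly all their alkaloids within hours and could look inactive despite being producers.

Let whole leaves drink 5 mM labeled lysine through their cut petioles. At 0, 6, 10, 18 and 24 hours, peel at least three and snap-freeze the fractions separately. See whether the epidermis gets ahead in labeled lupanine, both as an amount and as a share of total lupanine, without extra labeled lysine. Then check lysine decarboxylase expression in fresh fractions, because quick import remains possible.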